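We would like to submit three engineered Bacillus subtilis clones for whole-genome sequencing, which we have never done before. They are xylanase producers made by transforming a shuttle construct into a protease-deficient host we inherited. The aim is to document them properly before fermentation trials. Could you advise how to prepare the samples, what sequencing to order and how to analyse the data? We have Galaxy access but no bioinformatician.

Order Nanopore bacterial genome sequencing with Illumina polishing, about 50-fold coverage each, with de novo assembly included. Submit the untransformed host too, since inherited strains often carry undocumented changes.

Grow single colonies to late exponential phase, with selection for the clones, and freeze stocks from those cultures. Send pellets if accepted. Otherwise, extract with lysozyme, RNase and a genomic kit without vortexing, supplying about 1 µg by Qubit.

In Galaxy, annotate with Bakta, run Snippy against the host assembly, and list resistance genes with AMRFinderPlus. Confirm the xylanase sequence, and compare protease genes with strain 168.

Use Bandage and read depth to check whether the construct is a free plasmid, because it can integrate at leftover vector DNA. If your host is WB800 or WB800N, expect bla, ColE1, partial tetA and cat sequences already at ispA, which mapping to 168 would miss. Confirm integration with long reads joining construct-specific sequence to the chromosome.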